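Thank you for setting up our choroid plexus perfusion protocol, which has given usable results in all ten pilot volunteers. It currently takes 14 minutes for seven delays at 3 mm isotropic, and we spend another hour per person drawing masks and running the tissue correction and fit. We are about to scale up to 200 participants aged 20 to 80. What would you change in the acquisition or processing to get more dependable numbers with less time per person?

I would automate the processing first, since an hour each means 200 hours of work. Segment the plexus on a 1 mm T1 with a dedicated tool such as ASCHOPLEX, and validate it against your ten manual masks plus some older brains, where large ventricles, cysts and calcification cause trouble. Then batch the registration, tissue correction and fit, leaving about five minutes per person to inspect an overlay and fitted curve.

For steadier numbers, fit the average corrected plexus signal instead of individual voxels, and weight by tissue fraction instead of eroding such a small mask. Keep the partial volume correction, because changing anatomy can otherwise masquerade as an age effect on perfusion. Make sure it includes CSF alongside gray and white matter at each delay, with the plexus labeled as gray and arterial signal subtracted first. Labeled water lingers in CSF, and ignoring it can inflate plexus values by perhaps 30%, varying with ventricle size. That figure is uncertain, so run your pilots both ways. Treat the CSF coefficient as a nuisance term, since arteries contaminate it.

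For acquisition, keep 3 mm and try five delays in about ten minutes. You can test this now by dropping delays from the pilot data and refitting. Retain an early delay and one around 2.5 to 3 s, since blood arrives later in older people, and keep a long-TR M0.

Before fixing the protocol, scan about ten people twice with repositioning, including several over 65. If the shorter version is clearly less repeatable, keep the 14 minutes, as the main saving is in processing anyway. Interleave ages throughout recruitment so that scanner drift cannot mimic aging.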